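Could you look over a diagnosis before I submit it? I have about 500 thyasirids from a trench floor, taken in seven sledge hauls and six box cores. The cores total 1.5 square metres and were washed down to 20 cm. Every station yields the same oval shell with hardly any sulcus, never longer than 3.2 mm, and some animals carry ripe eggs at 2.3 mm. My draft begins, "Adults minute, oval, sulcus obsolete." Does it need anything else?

Before keeping that sentence, borrow regional material from trawls that dug in and came up full of mud. Your stations could all have missed larger animals, since sledges skim and cores cover little ground. Egg-bearing individuals may also have considerable growth ahead of them.

List your sizes by gear, noting area, penetration and sieved depth. Zero large shells gives a 95% density ceiling near 3/area, or two per square metre for you. That assumes no clumping and covers only the washed layer.

Search the loans, including lots bearing other names, and match candidates by prodissoconch or DNA. Then plot shell proportions against length. If the outline is still shifting or the sulcus deepening at the top of the series, your diagnosis may describe a growth stage.

Should bulky, deep hauls also stop near 3.2 mm, "minute" is well supported. Lacking them, write: "Largest shell seen 3.2 mm; ripe at 2.3 mm. The gear may have missed larger individuals, and final size and form are unconfirmed." Claim no more, because evidence for such misses is sparse and many thyasirids really are tiny.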